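An environmental analyst naturally assumes that extraction moves a pollutant out of sediment without altering it. Yet hot, pressurised solvent encourages the brominated compound 6'-OH-BDE 100 to convert, probably by rearrangement, into a form that leaves the chromatography column earlier. Anyone measuring only the expected peak recovers too little.

A sequencing laboratory likewise expects its copying enzyme to attach a tag only on reaching the end of an RNA. But tagged byproducts containing the primer also arise, possibly because the enzyme treats the primer's end the same way. In both cases, a step trusted to do one job also makes molecules that were never in the sample.

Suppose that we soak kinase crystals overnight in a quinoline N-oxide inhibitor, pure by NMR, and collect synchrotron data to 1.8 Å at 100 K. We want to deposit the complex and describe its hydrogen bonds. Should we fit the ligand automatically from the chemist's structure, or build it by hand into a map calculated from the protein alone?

Here the trusted step is data collection. Like the hot solvent, the beam delivers energy to a molecule capable of rearranging. What forms has to be learned from N-oxide chemistry: the oxygen can move from nitrogen to carbon, probably through irradiation, with the 2-quolone the likeliest product. Like a false sequencing tag, this isomer can pass routine checks. An automatic fit could score well while misplacing the oxygen by 2.6 Å and missing a new N–H donor.

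Take the second route. Remove waters from the site, calculate the difference map, orient the ring by its shape and substituents, and exclude a flipped pose. Then see which atom carries the oxygen. If migration looks plausible, refine both isomers identically with separate restraints, about 1.30 Å for N–O and 1.24 Å for C=O, and compare local difference peaks. Stock purity establishes only what entered the drop, so deposit the species that the density supports, and report both the compound added and the compound modelled.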